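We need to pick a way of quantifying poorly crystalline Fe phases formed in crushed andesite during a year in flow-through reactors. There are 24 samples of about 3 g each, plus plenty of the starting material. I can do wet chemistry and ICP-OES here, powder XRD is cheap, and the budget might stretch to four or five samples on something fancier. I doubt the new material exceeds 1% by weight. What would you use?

I'd use acid ammonium oxalate extraction with ICP-OES, but subtracting the starting material won't give you the amount formed. Crushed rock can lose extractability as it leaches, probably as fines and damaged surfaces dissolve, so the difference can be negative even when Fe precipitates. Oxalate also attacks magnetite, which is common in andesite and could swamp your signal. Powder XRD won't quantify a poorly crystalline phase below 1%.

1. Test the starting rock first, with five replicates and a time series from 30 minutes to four hours. Spike some with 0.5% ferrihydrite to check recovery.
2. Split the samples without grinding, and include any fines from the reactor filters. Air-dry or freeze-dry them, since heat ages ferrihydrite.
3. Shake duplicate 0.25 g portions in 25 mL of 0.2 M oxalate at pH 3 for two hours in the dark, then filter at 0.2 µm.
4. Measure Fe, Al, Si and Ti against matrix-matched standards. Ti flags titanomagnetite dissolution, while Al and Si suggest allophane or glass.
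5. Report initial and final pools side by side, and compare any treatments against equally leached controls.

Expect a few mg of new Fe per gram at most, and treat changes below three standard deviations of the starting material as unresolved. If that background is high, switch to citrate-bicarbonate-ascorbate at pH 7.5 for 24 hours, which largely spares magnetite, though its background may shift too. Dithionite on a separate split is useful if you suspect ageing to goethite.

Spend the extra money on low-temperature Mössbauer spectroscopy of the starting rock and three or four reacted samples. Send separated fines, because the bulk signal may be too small. Without that independent evidence, treat the final pool as an upper bound on new oxalate-soluble Fe.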